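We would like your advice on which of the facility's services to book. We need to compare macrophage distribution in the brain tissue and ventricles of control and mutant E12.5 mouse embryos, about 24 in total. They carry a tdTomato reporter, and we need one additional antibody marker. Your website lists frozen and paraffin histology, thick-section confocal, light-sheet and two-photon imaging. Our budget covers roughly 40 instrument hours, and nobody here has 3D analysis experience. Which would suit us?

We recommend thick-section confocal, with each slice re-embedded in agarose. Most ventricular macrophages sit loosely on the lining and come off bare slices or frozen sections during processing.

1. Fix heads overnight in 4% paraformaldehyde at 4°C, embed in agarose with ventricles unopened and cut 500 µm vibratome slices.
2. Before rinsing, cover each with 2 to 3% low-melting agarose near 37°C, set under a coverslip, then remove the coverslip.
3. Stain within the gel for one to three days, using native tdTomato, DAPI and a far-red secondary for your marker.
4. Book four hours to pilot two embryos, checking staining depth and, since retention is not guaranteed, imaging before and after staining. Allow about an hour per embryo for three or four matched levels, leaving 12 hours spare.
5. Count stacks blind in Fiji, away from cut faces, scoring tissue, ventricular surface and lumen separately. Manual counting suffices. Match stages closely, as surface density falls steeply by E13.5.

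Light-sheet needs analysis help, and intact heads may not prevent detachment. Frozen sections suffice for tissue counts alone. Paraffin compromises tdTomato fluorescence, and two-photon is best kept for live imaging.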